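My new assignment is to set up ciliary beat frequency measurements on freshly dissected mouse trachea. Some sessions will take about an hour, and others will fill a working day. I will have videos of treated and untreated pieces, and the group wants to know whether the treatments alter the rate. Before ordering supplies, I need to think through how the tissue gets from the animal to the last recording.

Every number will come from living cells that have been sitting in whatever liquid I choose, so the liquid is part of the result. Saline is tempting, but warm saline stops the beat within six hours, and cold saline knocks out about 40% of beating cells at once. Complete medium works, at the price of serum and its undefined contents.

For short sessions I need only 8.77 g NaCl and 0.309 g KCl per liter. Past two hours I'll add 1.80 g anhydrous glucose, which prevents later slowing and keeps frequency comparable to complete medium for twelve hours. That last finding is provisional, and I can't extend it to flow or drug responses without comparing against L-15 with serum.

I'll avoid perfusion and big baths, in case the tissue is supplying its own calcium, magnesium and buffer. I should also expect untreated cilia to get about a third faster late in the day.

So I'll dissect in this solution, hold it at 37.5 °C, image in about 100 µL, and always film a same-mouse control alongside.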